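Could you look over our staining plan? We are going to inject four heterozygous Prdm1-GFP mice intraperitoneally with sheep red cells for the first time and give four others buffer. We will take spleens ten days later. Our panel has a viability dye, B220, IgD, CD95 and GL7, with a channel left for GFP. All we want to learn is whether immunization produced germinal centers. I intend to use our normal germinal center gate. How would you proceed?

When B cells enter a germinal center response, they form a recognizable population with low IgD and high CD95 and GL7. Your spleens can also be expected to contain mutated, GFP-bright cells with little or no GL7, which the normal gate leaves out. If you were collecting mutated Blimp-1-expressing cells for sequencing, you would want to add them by looking at GL7 and GFP together.

You only need to establish that germinal centers formed, however. A clear GL7-positive population shows that regardless of how many bright cells lie beyond its edge.

Stain all eight spleens in the same way, and set compensation with single-color controls, including one for GFP. Select live singlets, then B220-positive, IgD-low cells, and draw your gate around the cluster positive for both CD95 and GL7. Express it as a percentage of B cells in each animal, and compare the immunized group with the buffer group.

Go ahead with your normal gate, and take a distinct population well above the buffer background as showing that the immunization worked.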